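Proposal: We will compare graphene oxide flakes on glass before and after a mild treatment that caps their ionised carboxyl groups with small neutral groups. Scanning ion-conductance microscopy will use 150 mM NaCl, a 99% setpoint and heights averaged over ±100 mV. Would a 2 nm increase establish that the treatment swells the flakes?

Review: The compared samples differ in a second respect that could influence the readout. When that happens, a ranking may reflect the second trait alone. Fungus-infected Arabidopsis families that keep their height can look resistant while being heavily colonised, probably because they develop quickly.

Here capping removes charge, which affects how closely a pipette approaches. I suspect that treated flakes will look taller without swelling, although this behaviour is established for lipid bilayers on mica and needs testing on flakes.

The proposed average is no safeguard. The pipette stands farthest off near zero charge and comes closer for either sign, leaving charged surfaces too low. Please show both polarities and their difference, which should vary roughly linearly with charge contrast. Then measure steps between identically treated, overlapping flakes, checking that they vanish in the difference image. For total height above glass, model the standoffs or use atomic force microscopy in the same solution at about 100 pN. Claim swelling only if the increase survives.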